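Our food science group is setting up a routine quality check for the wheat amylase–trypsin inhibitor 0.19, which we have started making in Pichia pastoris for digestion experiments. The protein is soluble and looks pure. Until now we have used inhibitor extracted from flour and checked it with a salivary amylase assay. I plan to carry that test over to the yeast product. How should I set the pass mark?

Hold off on a pass mark until you know that the fresh product inhibits anything. Soluble 0.19 from Pichia can lack activity against both α-amylase and trypsin, as can recombinant CM1 and CM3. Your flour assay might therefore reject every lot, however carefully it was made.

Run a dilution series of fresh 0.19 against amylase, alongside flour inhibitor as the positive control and a mock Pichia purification as the negative. From blank-corrected slopes, work out 1 − (sample rate / matched buffer rate). If your product gives dose-dependent inhibition and the mock gives none, keep the assay.

Otherwise, explore α-glucosidase, following p-nitrophenyl-α-D-glucopyranoside cleavage at 405 nm with acarbose as a control inhibitor. This is the best-supported target for CM3 made in human cells, but even that evidence is sparse, and you have a different subunit and host. Apply the same dose and mock checks, trying a second enzyme source if necessary.

Once a target responds reproducibly, base your limit on the spread of potencies among fresh lots. Assess folding separately by circular dichroism, since missing amylase inhibition does not prove misfolding.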